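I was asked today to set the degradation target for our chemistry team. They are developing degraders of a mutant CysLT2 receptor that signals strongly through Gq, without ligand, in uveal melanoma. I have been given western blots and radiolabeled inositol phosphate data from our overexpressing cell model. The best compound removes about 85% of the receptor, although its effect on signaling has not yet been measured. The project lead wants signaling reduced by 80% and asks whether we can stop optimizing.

It is tempting to say that 85% beats 80%, but that assumes signal follows protein. With a receptor this active, a small remainder may keep G protein or phospholipase C nearly saturated. I need the curve linking protein to signal before I can set a target.

I can sketch it with S = R(1 + K)/(R + K). Here S and R are the remaining fractions of signal and protein, and K is the relative expression giving half the plateau. For US28, a tenfold cut leaves roughly half the signal, suggesting K near 0.1. With that value, our compound would leave about two thirds of the activity.

Rearranging gives R = SK/(1 + K − S). For S = 0.2, R is about 0.02, so we might need 98% degradation. That borrowed K has thin support and the mechanism is unproven, so I must measure our own.

1. I will titrate the receptor widely in an inducible version of our model, concentrating on levels below 10%.
2. I will measure protein and signaling in sister wells, using lysate dilutions and several exposures. If the blot cannot see 2%, a blank lane cannot certify a compound.
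3. I will divide inositol phosphate counts by total incorporated label and take background from receptor-negative cells, since repressed cells can leak.
4. I will calculate S = (treated − background)/(untreated − background), plot it against R, fit K, check the low end, and read off the target.
5. I will confirm that a coupling-defective receptor gives no signal above background, and run a lithium chloride time course to look for substrate depletion.

My advice is to keep optimizing and assay the compound's effect on signaling now. A modest effect would not show that the receptor is a poor target. I would want a knockout to judge that.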